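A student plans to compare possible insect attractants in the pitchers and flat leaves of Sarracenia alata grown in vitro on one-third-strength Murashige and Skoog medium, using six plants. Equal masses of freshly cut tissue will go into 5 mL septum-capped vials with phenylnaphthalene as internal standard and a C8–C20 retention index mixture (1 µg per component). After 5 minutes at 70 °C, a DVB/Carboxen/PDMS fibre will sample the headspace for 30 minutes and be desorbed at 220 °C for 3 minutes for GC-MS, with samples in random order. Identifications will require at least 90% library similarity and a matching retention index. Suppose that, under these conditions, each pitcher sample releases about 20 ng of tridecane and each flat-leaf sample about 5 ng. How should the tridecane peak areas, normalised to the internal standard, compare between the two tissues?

My first thought is that 20 ng against 5 ng should give a fourfold difference, but I need to check what else supplies tridecane. Traces from the septum, fibre or laboratory air could matter at a few nanograms, and a blank would reveal them. There is a much larger source, though. A C8–C20 retention index mixture is a series of n-alkanes, so it includes tridecane, and every vial receives 1,000 ng of it.

That added tridecane has the same retention time and mass spectrum as the plant's, so it passes both identification criteria. Assuming similar recovery, I am comparing 1,020 ng with 1,005 ng, a ratio of about 1.015. Even if only a tenth of the spike reached the headspace, the ratio would be just 120 to 105. Normalising to phenylnaphthalene cannot remove this background, and subtracting a spiked blank would not help, because ordinary fibre sampling variation of roughly 5–15% exceeds the whole plant contribution.

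I therefore expect practically indistinguishable normalised areas, with a large tridecane peak in both tissues. To see the fourfold difference, the student should run the alkane mixture separately under the same GC conditions, leave it out of the tissue vials, and check for carryover with blanks containing only the internal standard.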